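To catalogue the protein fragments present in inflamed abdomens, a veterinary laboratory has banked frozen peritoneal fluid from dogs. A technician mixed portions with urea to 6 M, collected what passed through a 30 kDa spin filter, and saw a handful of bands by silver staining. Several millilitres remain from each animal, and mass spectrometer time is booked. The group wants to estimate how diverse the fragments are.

A peptide is observed only if enough of it enters the filtrate. Write that amount as F = C × V × R, where C is its concentration, V is the input volume, and R is the fraction recovered. Low C and low R produce the same empty lane. The mass spectrometer also sees only F, so it cannot restore what stayed behind.

In wound fluid, urea alone gives poor recovery, while RapiGest or trifluoroacetic acid (TFA) added before filtration yields more bands and identifications. Reduced binding to retained proteins or the membrane is the likely, unproven explanation. The evidence is limited, so test canine fluid directly by fixing C and V and varying the buffer.

1. Take three 100 µL aliquots of one sample, since smaller inputs cost identifications.
2. Add 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, to each. Include RapiGest at 0.05% final in one and TFA at 0.1% final in another.
3. Leave them for 30 minutes at room temperature.
4. Centrifuge through buffer-rinsed 30 kDa regenerated cellulose at 14,000 g for 30 minutes. Wash with 100 µL of the matching buffer and pool each wash with its filtrate.
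5. Silver-stain about 22 µL on a 10–20% Tricine gel, next to 1 µL of unfiltered fluid.
6. Add 5 µL of 10% formic acid to 80 µL, desalt on StageTips, and run LC-MS/MS undigested.
7. Search with nonspecific cleavage at a 1% false discovery rate, allowing deamidation and methionine oxidation.

If either additive enriches the pattern, R was limiting, and the original bands describe only what urea recovered. Prepare the collection in the buffer giving the most unique peptides, because protein counts can mask the gain. This comparison does not measure absolute recovery. Duplicates may share little more than half their identifications, so repeat preparations and injections before declaring any fragment absent.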